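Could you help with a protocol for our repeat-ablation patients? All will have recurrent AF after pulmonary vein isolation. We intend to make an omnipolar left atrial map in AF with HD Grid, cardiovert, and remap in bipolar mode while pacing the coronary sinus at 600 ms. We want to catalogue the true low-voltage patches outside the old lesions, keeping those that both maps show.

I would add a 250 ms map before dropping any patch. In persistent AF before first ablation, most patches that slow pacing erases return with fast pacing. That isn't established after ablation, but it is good reason to check your patients.

Pace at both cycle lengths from one site, keeping the catheter and settings constant and accepting only 1:1 capture. Patches under 0.5 mV at 600 ms are fixed, those under it only at 250 ms are functional, and those normal at both are unconfirmed. Catalogue the groups separately, describing functional patches as rate-dependent rather than as scar.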